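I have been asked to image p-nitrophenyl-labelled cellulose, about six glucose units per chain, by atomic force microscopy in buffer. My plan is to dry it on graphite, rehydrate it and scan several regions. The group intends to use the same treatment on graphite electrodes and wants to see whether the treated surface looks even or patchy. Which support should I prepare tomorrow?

I would choose mica if I needed the dimensions of individual sheets. After drying and rehydration, these chains give measurable sheets there, whereas graphite gives round features of similar height that the tip follows poorly.

Here, though, the treated graphite is itself the subject. Whatever lies behind the difference between supports, an image on mica cannot show what this treatment does to an electrode, and nobody is asking me for sheet widths. I will prepare graphite as planned, scan the regions in buffer and describe how even the treated surface looks.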